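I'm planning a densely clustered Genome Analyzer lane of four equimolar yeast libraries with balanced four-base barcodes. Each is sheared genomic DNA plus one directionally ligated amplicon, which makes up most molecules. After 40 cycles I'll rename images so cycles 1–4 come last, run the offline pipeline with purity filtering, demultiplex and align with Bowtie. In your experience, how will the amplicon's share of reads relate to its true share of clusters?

Let's draw what the software sees when it first locates clusters. The Genome Analyzer pipeline builds its map from the earliest cycles, and separates touching clusters best when they light up in different channels. In the original order, those cycles contain our balanced barcodes, so neighbours usually differ.

Now we move cycles 1–4 to the end. The map is built from the start of the insert, and most inserts are an amplicon ligated in one orientation. Assuming the libraries share that amplicon, most clusters now show the same base in each mapping cycle. On a dense lane, touching amplicon clusters merge into single objects or are poorly located. A sheared genomic cluster usually differs from its neighbours and stands out in a less crowded channel, so it is more likely to be found.

Can we recover the loss downstream? Purity filtering cannot restore a cluster that was never identified. A merged amplicon pair may pass, because both members have the same insert, but it yields at most one read. About three-quarters of such pairs will also carry different barcodes, giving mixed signals in the final cycles that can cause rejection or misassignment at demultiplexing. Low diversity can additionally impair the colour and phasing estimates. At low density the selective loss might be small, but with a crowded lane and a dominant amplicon it is likely to be substantial.

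We might also worry about distorted coverage within the genomic fraction. Random shearing gives those fragments diverse starts, however, so any such bias should be much smaller than the amplicon loss.

We should therefore expect the amplicon's share of reads to fall below its true share of clusters, with genomic DNA correspondingly overrepresented. Let's keep the original cycle order, which already puts the diversity where it is needed. Processing the same images both ways will show how much the reordering costs, and lower loading density would reduce the remaining overlap.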